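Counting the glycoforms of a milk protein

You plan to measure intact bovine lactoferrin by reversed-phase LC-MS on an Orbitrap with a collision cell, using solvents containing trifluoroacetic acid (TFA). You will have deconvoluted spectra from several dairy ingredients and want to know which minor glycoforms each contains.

A hasty count can include TFA adducts and miss glycoforms that they obscure. Minimum-energy All Ion Fragmentation (AIF) removes most adducts from human chorionic gonadotropin on an Exactive Plus, where halving TFA doesn't and in-source dissociation can fail. Lactoferrin needs its own check.

Run one sample with each dissociation mode and with neither, comparing parent signals, adduct-to-parent ratios and glycoform patterns. If adducts are negligible and signal adequate, change nothing. Otherwise choose the best mode that causes no glycan loss. If interference persists and you can spare resolution, keep AIF and replace TFA with 0.05% difluoroacetic acid.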